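To estimate how much of a gene's evolution was adaptive, geneticists compare variation within a population with fixed differences, often ignoring the commonest variants. I've been reading that, without recombination, those variants expose harmful mutations carried upward by beneficial ones. Ignoring them credits adaptation with too much.

What I take from this is that a sensible filter can be correlated with the very thing under study.

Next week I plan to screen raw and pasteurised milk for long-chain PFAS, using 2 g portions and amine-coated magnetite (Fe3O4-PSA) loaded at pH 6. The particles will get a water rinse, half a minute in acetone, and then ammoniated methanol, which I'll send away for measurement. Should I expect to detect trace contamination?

I have a filter as well, and if it selects against my target, what passes won't represent the milk. The acetone is my frequency cutoff, and the methanol is my retained data. Only the logic carries over, since my result would err low. I could call both milks clean when neither is.

What decides it is a fact about these particles: half a minute in plain acetone elutes long-chain PFAS. They don't need base, as a weak anion-exchange cartridge does, so my methanol would probably contain just the tail end. I'll take the fat out first, with an hour at −20 °C and filtration, and elute in 2 mL of acetone. That is the fraction I'll send, packed in polypropylene without PTFE.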